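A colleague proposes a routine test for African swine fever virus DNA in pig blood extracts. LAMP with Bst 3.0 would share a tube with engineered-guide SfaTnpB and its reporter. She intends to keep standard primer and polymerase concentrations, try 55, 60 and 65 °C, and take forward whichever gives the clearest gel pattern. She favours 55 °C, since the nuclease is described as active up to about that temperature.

All three proposed settings fall where the full-strength mixture amplifies successfully and yields no fluorescence. Her gels would therefore endorse a test that misses infected pigs. The quoted heat tolerance applies to SfaTnpB alone and does not carry over to this mixture.

She should work at 46–48 °C, where the pair detects best in a diluted formulation that also works on veterinary samples. The combination of primers and polymerase inhibits the nuclease. Suitable amounts are 1.2 μl primer mix and 1 μl Bst 3.0 in 35 μl, and substantially less primer weakens the readout. The programme should be 48 °C for 40 minutes, then 80 °C for 5 minutes, with 44 °C included in any comparison.

Selection should rest on reporter intensity and the faintest detectable standard, which ought to be a few copies per microlitre. An empty gel lane does not disqualify a bright tube. Related non-targets and qPCR on blood extracts can complete the validation.

I recommend replacing her three settings with the low-primer 48 °C protocol before any samples are used.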